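Dear student,

A microbiologist would naturally assume that enough azide to preserve a solution is enough to halt bacterial metabolism. Yet established Salmonella biofilms stay active at those doses, possibly because biofilms tolerate it better. A compound that needs active cells to disperse them can then seem to work on inactive ones.

Electrophysiologists can be similarly caught out. To silence an unwanted anion current in neutrophils, they prevent swelling and replace chloride with bulky gluconate. But whole-cell recording itself opens the channels, and gluconate still trickles through, inflating the measured current. In both fields, a trusted way of stopping something leaves enough running to affect the result. That brings me to your plan.

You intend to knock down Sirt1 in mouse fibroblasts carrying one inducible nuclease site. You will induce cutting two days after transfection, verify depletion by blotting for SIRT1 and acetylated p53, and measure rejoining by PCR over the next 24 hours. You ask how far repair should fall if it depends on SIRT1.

It may not fall at all. Your siRNA corresponds to the azide or the gluconate, and the surviving protein to the activity they spare. A single break probably needs few molecules, so you could see normal repair and wrongly write SIRT1 off. A convincing blot and a responding global substrate can accompany recruitment that is only weaker or later. The evidence comes from one engineered locus, so in your fibroblasts this is a suspicion to test.

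Azide can be titrated against a signal from the whole biofilm, but your check must be local. Perform ChIP beside the cut for SIRT1 and H4K16ac before induction, when it ends, and through repair, initially at 4, 16 and 24 hours. Subtract IgG background, divide SIRT1 occupancy by that in non-targeting controls wherever they show clear signal, and normalise acetylation to total histone. Effective depletion should keep occupancy near background and acetylation elevated. If SIRT1 appears late as acetylation falls, call the requirement unresolved and repeat these measurements with a knockout or degron.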